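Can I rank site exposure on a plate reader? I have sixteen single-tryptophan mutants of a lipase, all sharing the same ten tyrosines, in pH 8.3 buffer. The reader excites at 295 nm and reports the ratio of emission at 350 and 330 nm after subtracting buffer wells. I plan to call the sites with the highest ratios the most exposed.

First add wells containing tryptophan-free lipase at matching concentration, pH and gain. Protein tyrosines can ionize at your pH, and tyrosinate absorbs at 295 nm and emits at 340-345 nm on any instrument. Buffer wells miss it, and it skews dim mutants most, potentially reordering your ranking.

If those wells are essentially dark, use your ratios. If they emit, subtraction is only approximate. Label the sites with 7-azatryptophan and compare their quenching, exciting at 310 nm and reading near 380 nm. Check that unlabelled protein is dark and labelled lipase works normally.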